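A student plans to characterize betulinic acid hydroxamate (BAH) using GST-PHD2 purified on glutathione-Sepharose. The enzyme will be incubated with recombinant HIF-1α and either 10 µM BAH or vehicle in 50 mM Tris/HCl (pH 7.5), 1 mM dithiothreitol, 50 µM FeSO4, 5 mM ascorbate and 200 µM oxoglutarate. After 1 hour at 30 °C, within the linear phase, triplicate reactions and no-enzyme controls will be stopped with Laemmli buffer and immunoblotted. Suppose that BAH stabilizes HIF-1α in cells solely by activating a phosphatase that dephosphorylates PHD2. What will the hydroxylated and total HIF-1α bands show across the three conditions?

Let's list what separates the BAH tube from the vehicle tube. Both share enzyme, substrate and cofactors, but BAH brings a hydroxamate that can bind iron, and that wouldn't cancel. Still, 10 µM BAH could remove at most 10 of our 50 µM iron, leaving plenty. Could that surplus, with ascorbate, hide direct inhibition? It could hide a chelation effect, which limits what this assay proves about an unknown compound. Here, though, we have stipulated that BAH acts solely through a phosphatase, so there is no relevant direct effect to hide.

Could the phosphatase come along on the beads? We would need a functional amount to survive washing, together with whatever BAH needs to activate it, and PHD2 would have to carry the relevant phosphate. That is unlikely in an affinity-purified preparation. We are also in the linear phase, so a real rate difference wouldn't vanish at a plateau.

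We should therefore see hydroxylated HIF-1α bands of about equal intensity with vehicle and BAH, and none above antibody background without enzyme. Total HIF-1α should be equal in all three, because the tubes contain no VHL ubiquitination machinery or proteasome to destroy the hydroxylated protein.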